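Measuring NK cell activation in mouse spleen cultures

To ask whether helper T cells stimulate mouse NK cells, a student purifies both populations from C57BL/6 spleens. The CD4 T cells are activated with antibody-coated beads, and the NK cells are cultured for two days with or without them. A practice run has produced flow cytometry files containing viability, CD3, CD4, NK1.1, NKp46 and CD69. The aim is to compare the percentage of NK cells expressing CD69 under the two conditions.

A percentage taken straight from the CD3-negative, CD4-negative gate could omit the very cells that responded. NK cells can acquire CD3 on touching activated T cells and can also stain dimly for CD4. The gate then removes real NK cells from mixed wells only, probably understating activation. With human cells, allow for losses from several percent to over a third. The evidence is limited, so measure the loss in mouse cultures as follows.

1. Check NK purity, because any contaminating T cells will be labelled too.
2. Before mixing, label the NK cells with 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash thoroughly. This is the essential step, since it records identity before contact. Lower the concentration if viability or spillover is troublesome, and leave FITC free of antibodies.
3. Divide that batch between NK-only and mixed wells. Add unlabelled T-only wells, plus unlabelled NK cells to reveal dye effects.
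4. Harvest with EDTA and pipetting to separate conjugates, then stain with the full panel.
5. Select live singlets and draw the CFSE boundary between labelled and unlabelled cells. Use CFSE-positive cells as the denominator throughout. Confirm NK1.1 and NKp46, and keep CD3-positive and CD4-dim events.
6. Examine the labelled CD3-positive events. NK cells have single-cell scatter and far less CD4 than helper T cells, whereas full T cell brightness with a wide pulse suggests a conjugate. Verify that T-only wells leave the gate almost empty and that division has not erased the dye separation.
7. For each mouse, report the fraction f of labelled cells that the conventional gate rejects. That gate's error is f × [P(retained) − P(excluded)], where P is the percentage expressing CD69 in each group.

The practice files lack the dye, so the comparison requires fresh cultures.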